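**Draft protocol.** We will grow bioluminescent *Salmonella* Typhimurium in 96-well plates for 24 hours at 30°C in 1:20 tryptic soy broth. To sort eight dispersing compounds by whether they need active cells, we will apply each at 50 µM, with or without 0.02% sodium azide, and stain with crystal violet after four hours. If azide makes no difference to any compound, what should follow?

**Comments.** The sorting relies on one group being inert, although nothing measures this. Inhibited systems often retain some output, and a response that builds over hours can turn it into a full effect. Yeast that strongly secrete a protein can give fully dark blots without their inducer, probably because modest production accumulates and saturates the stain.

Your azide-treated cells will probably still be responsive, so compounds that act through them could all be classed as attacking the matrix. These biofilms need about 6% (w/v) for two hours. Azide-insensitive metabolism is one possible, untested reason. Before changing compounds, do the following.

1. Prepare 0.5–10% azide in the assay broth, weighing it in a fume hood because these amounts are potentially lethal.
2. Read luminescence from treated and untreated biofilms every 15 minutes. Select the lowest dose that maintains background throughout the assay.
3. Pretreat, then compare compound with vehicle, both in full-strength azide and after its removal.
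4. Wash before any acidic staining step, and confirm that azide alone preserves biomass.
5. Score a compound as needing active cells if dispersal stops under azide and returns after removal.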